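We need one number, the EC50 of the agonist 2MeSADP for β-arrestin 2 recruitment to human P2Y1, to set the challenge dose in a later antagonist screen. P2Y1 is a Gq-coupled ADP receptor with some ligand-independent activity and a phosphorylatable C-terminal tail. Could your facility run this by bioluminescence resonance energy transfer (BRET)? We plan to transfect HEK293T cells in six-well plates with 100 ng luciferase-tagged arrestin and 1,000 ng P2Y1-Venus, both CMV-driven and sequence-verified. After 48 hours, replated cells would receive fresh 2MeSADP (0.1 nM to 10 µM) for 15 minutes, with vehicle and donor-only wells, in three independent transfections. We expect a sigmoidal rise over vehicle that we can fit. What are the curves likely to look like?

The signal depends on arrestin moving from the cytosol to the receptor, so the first question is where that arrestin will be before any agonist arrives. Your tenfold excess of receptor DNA should give plenty of acceptor per donor, which ordinarily helps BRET. The tail can be phosphorylated, the constructs are verified, and fresh 2MeSADP over five log units should span the response. Fifteen minutes is also reasonable for recruitment, and donor-only wells will correct for luciferase light entering the Venus channel.

However, the arrestin will already have spent two days with a large excess of a receptor that signals without ligand. HEK293T cells also release ATP and ADP, particularly during replating and medium changes, which adds to that activity. Even a small active fraction of a very abundant receptor could bind much of the limited arrestin pool, at the surface or in endosomes. Agonist would then activate more receptors, but little free donor would remain to join them. Meanwhile, receptors already internalised would be out of reach of this charged ligand.

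Would your controls deal with that? Subtracting vehicle removes the basal signal arithmetically, but it cannot restore the lost range. Three transfections at the same ratio would reproduce the problem. Removing nucleotides with apyrase would leave the ligand-independent activity untouched, and any residual enzyme could degrade your agonist. Lowering receptor expression addresses both sources of premature recruitment, at the cost of some absolute BRET.

I therefore expect vehicle wells to sit well above donor-only wells, with shallow or nearly flat curves on top of that baseline. The extent depends on expression levels that have not been measured, so a usable sigmoid remains possible, but an EC50 fitted to a small rise would be a poor basis for your screen.

We can run this by BRET, starting with one small titration. Keep arrestin at 100 ng and try 30, 100, 300 and 1,000 ng of receptor, balanced with empty vector, comparing vehicle with 10 µM 2MeSADP. Include wells pretreated with the P2Y1 antagonist MRS2500, since a fall in baseline would point to prior recruitment. We would then run your three full curves at the ratio giving the clearest agonist response, and carry that ratio into the screen.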